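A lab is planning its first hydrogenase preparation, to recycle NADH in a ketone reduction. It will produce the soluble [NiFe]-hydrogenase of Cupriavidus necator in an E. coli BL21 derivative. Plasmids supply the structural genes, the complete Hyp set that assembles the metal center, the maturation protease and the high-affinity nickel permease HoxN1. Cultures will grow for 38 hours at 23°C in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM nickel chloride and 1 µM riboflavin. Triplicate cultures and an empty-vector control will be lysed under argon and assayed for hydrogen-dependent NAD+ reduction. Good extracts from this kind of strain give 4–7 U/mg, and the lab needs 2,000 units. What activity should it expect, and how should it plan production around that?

At 4 to 7 U/mg, 2,000 units means about 290 to 500 mg of extract protein, probably a few liters of culture. But that assumes these cells resemble the ones giving good extracts, so I should check what happens as they grow.

Missing maturation machinery seems an unlikely problem because the Hyp proteins and protease are supplied. Oxygen is a minor worry, since I know this enzyme is oxygen tolerant and lysis is under argon. Long, cool induction favors folding, and iron and riboflavin cover the clusters and flavin. BL21 strains are known for poor nickel uptake, but HoxN1 addresses that.

That leaves me wondering about the 100 µM nickel. Such a dose makes sense for forcing metal into cells with poor uptake, especially in rich broth, where amino acids and peptides bind much of it. M9 offers little of that buffering, and the citrate arrives with iron to bind. These cells also carry a permease suited to scavenging traces of nickel. Two remedies for the same shortage have been combined in a medium that leaves the metal readily available.

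Once inside, nickel beyond what the Hyp proteins can use may displace other metals and disturb iron-sulfur cluster assembly. The hydrogenase needs those clusters to move electrons to NAD+, and the host needs them to grow. Both biomass and specific activity could fall. Efflux and the permease's limited capacity might soften this, so toxicity is a risk, though one I consider likely. Triplicates would all share it, and the empty vector would not explain a low activity.

My prediction is that the recipe as written will fall below 4 U/mg, possibly far below, with poor growth, though labs have had mixed results on whether high nickel reduces activity. I'm more confident of the direction than the size. The lab should first run small cultures at 0.1, 1, 10 and 100 µM nickel, comparing total units per liter, with the best result probably in the low micromolar range. It should then size the 2,000-unit batch from the measured yield at the winning concentration.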